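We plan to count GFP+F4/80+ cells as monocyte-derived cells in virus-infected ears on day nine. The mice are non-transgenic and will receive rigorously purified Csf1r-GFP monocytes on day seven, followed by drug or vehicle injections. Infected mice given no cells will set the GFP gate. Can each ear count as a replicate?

Autofluorescence is the obvious concern in inflamed skin, but your mice given no cells cover that. A subtler issue is reading ancestry from a marker, which fails when unrelated cells also display it. In irradiated brain, for instance, immune cells can carry the marker used to count myelin-cell precursors. Late in skin infection, Ly6G+ cells of probably non-monocyte origin likewise show Csf1r-GFP, F4/80, CD68 and mononuclear shape, so an intact reporter mouse needs Ly6G/Ly6C staining.

That confusion requires the other cells to possess the reporter gene. Your hosts have none, so GFP identifies the transferred monocytes and their descendants. Keep your gate as planned. Because both ears share one animal's transfer and treatment, average their counts and use the mouse as the replicate.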